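A leaf soaked in streptomycin is slow to clear its protective pigment, zeaxanthin. The drug is meant to stop chloroplast protein synthesis, yet the clearing enzyme is made elsewhere. Possibly that enzyme responds to stalled photosystem repair.

Catalase, added to honey to destroy peroxide, can also weaken a second antibacterial ingredient, methylglyoxal. Crediting all the lost activity to peroxide then exaggerates its share. In both cases, one treatment alters two processes.

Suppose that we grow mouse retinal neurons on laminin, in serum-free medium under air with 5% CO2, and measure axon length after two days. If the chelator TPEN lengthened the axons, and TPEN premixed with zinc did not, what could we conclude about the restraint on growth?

The inference rests on one blocker, whose nominal target will collect the credit for everything it disturbs. Here zinc corresponds to peroxide and copper to methylglyoxal, so any restraint by copper would inflate zinc's apparent role.

We could conclude only that unoccupied chelator is needed. With oxygen present, TPEN strips even tightly bound Cu(I) by trapping it as Cu(II), and zinc loading prevents this too. Run vehicle, TPEN, the permeant Cu(I)-selective chelator PSP-2, and PSP-2 loaded with equimolar Cu(I) together. Titrate each for viability, starting TPEN below 1 µM. If PSP-2 lengthens axons and its loaded form does not, copper is implicated, and the TPEN effect cannot be assigned to zinc.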